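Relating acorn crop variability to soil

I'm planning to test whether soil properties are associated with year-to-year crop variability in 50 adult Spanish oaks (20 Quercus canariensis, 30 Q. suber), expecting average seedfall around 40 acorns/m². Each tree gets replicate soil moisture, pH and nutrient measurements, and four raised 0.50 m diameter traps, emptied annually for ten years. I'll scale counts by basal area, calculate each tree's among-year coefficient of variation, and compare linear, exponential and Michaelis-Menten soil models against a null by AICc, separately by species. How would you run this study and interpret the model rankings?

I first want to know what differs among trees besides their true variability. Identical traps don't give identical precision: poor producers yield smaller counts and more zeros, which inflate the coefficient of variation (CV). If poor soil means fewer acorns, that error wouldn't cancel and could mimic a soil effect.

How big is it? Four traps cover about 0.79 m², so an average tree yields about 31 acorns a year. Poisson sampling adds roughly one over the mean count to the squared CV, here 0.03. For a plausible masting CV of 1.0, I would observe about 1.02. A tree producing a quarter as much would give about 1.06. Clumped seedfall would enlarge these figures somewhat, but creating a difference of 0.3 under Poisson sampling needs trees averaging only one or two trapped acorns a year. At your expected seedfall, zeros should mostly mark real crop failures, and recording zero instead of two barely moves a CV dominated by mast years.

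Then I wonder about tree size. Dividing all of a tree's counts by one basal area scales its mean and standard deviation equally, so that cancels exactly. It neither biases the CV nor adjusts it for size.

I would run the study as planned, keeping traps fixed and retaining the zero years. As a check, I would subtract one over the mean raw count from each squared CV and refit, expecting little change. With 20 and 30 trees, I would limit models to one or two soil predictors. A model beating the null by roughly four or more AICc units supports an association between soil and crop variability, though not necessarily a causal one. Curves within about two units of each other are not distinguishable, and a competitive null means no association was detected, with modest effects still possible.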